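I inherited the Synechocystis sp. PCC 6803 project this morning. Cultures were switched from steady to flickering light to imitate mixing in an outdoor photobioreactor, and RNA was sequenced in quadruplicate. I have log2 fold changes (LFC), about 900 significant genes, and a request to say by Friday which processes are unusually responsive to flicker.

My instinct is to sort by LFC, but what would come first? Probably high-light and carbon uptake genes, which jump at many disturbances. A normally steady biosynthetic pathway could make an exceptional move and still sit mid-list. I need each gene's usual range, its transcriptional plasticity (TP), and replicates won't tell me that.

So my first job is finding hundreds of varied Synechocystis libraries. Without them, I won't adjust. After filtering and normalizing, I'll smooth the standard deviation of log2(RPKM + 1) against its mean (LOESS, span 0.7, degree 1), taking residual plus average fit as TP.

If |LFC| climbs with TP among significant genes, I'll smooth log10|LFC| against log10(TP) at span 0.5, ups and downs apart. With residual e and each side's mean fit m, my ranking value becomes sign(LFC) × (10^e + 10^m). Its magnitude should no longer track TP.

Friday's slides will compare enrichment from this score, raw LFC and Wald statistics. I can't assume the approach is validated in cyanobacteria, so anything new needs a bench check.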